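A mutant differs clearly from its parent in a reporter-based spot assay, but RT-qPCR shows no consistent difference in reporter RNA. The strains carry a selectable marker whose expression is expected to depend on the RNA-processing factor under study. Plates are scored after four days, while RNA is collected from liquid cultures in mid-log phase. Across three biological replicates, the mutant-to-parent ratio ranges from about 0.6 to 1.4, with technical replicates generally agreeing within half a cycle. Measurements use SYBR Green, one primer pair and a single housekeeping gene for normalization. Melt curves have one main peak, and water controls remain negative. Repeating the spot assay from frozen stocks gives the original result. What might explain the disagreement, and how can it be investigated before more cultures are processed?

My best bet is that the qPCR is not measuring the RNA species that determines growth. A processing defect can reduce functional mRNA while barely changing total transcript, and one primer pair may count both. Map the primers first. If the step is splicing, run RT-PCR across the intron on your existing cDNA, then quantify with junction-specific and intron-specific pairs. The spliced-to-unspliced ratio also removes dependence on the housekeeping gene. For a 3′ processing defect, compare amplicons on either side of the cleavage site, using random-primed cDNA.

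A splicing reporter that separates strains well on plates may barely splice even in the parent, since growth can need less product than a gel can detect. If both strains show almost only unspliced RNA, rely on the junction qPCR, or measure RNA from a moderately stronger reporter, even if both strains grow with it.

Next, check for DNA contamination and unstable normalization. Water controls and melt curves cannot exclude genomic or plasmid DNA, so run no-RT controls on the stored RNA. They should come up at least five cycles later, and if they don't, repeat the DNase treatment. A processing mutant may also affect your reference, so inspect its raw Cq values at equal input and add two unrelated references, preferably intronless. Check with a dilution series that primer efficiencies are about 90 to 110%.

The difference could also be real but small, or specific to the plates. Four days of growth can amplify a modest expression change, and your three ratios, with technical scatter of up to half a cycle, cannot exclude a change of 20 to 30%. Mid-log cultures also differ from colonies in nutrition and selection. If the stored RNA reveals nothing, make your next harvest from matched medium and temperature, with four to six biological replicates and a known processing mutant if available.

Meanwhile, compare the strains on nonselective plates, ideally also testing a marker version that needs no processing. If the difference persists in either, suspect general fitness or sensitivity to the selection. If it is reporter specific but correctly processed RNA is unchanged, measure marker protein or activity, since export or translation may be affected, and confirm by complementation that your mutation is responsible.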